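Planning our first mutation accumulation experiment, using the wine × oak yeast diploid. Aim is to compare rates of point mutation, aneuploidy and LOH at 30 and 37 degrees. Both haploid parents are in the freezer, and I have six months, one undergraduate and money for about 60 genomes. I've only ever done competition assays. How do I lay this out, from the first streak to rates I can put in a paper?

I'd run 28 lines at each temperature, with single-colony bottlenecks every 48 hours for about 100 days. That gives roughly 1,000 generations per line and leaves two months for sequencing and analysis.

- Cross the parents, confirm one diploid colony and freeze it as the ancestor. Check that it forms colonies in two days at 37 degrees, and use 72 hour transfers there if needed.
- Start 32 lines per temperature on YPD to allow for losses. Always pick the colony nearest a premarked spot, since choosing healthy ones selects against mutations. Keep the previous plate as a backup, and freeze every ten transfers.
- Count cells in several colonies per temperature at the start, middle and end. Log2 of that count gives generations per transfer, usually around 20, but it will differ with temperature. Check for petites on glycerol, as heat can increase them, and apply one rule for them to both groups.
- Sequence 56 endpoints, both parents and the ancestor in duplicate, with paired 150 bp reads at 40 to 50x.
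- Call point mutations absent from the ancestor, aneuploidy from chromosome depth and allele ratios, and LOH from runs of at least ten parental SNPs that become homozygous. Shorter runs, especially two or three SNPs, can be genotyping errors, so list them separately and note that your rate omits short conversions. Count interstitial and terminal LOH separately, and exclude chromosome losses from both.
- Ten SNPs is only a starting point. To calibrate it, sequence all four spores of a tetrad from each of three endpoints and find the cutoff at which tracts consistently segregate 4:0. If you can't spare twelve genomes, spot-check tracts near the cutoff by Sanger.
- Divide events by total generations across lines, and for point mutations also by callable diploid bases. Compare temperatures by Poisson regression with log generations as an offset, or negative binomial if lines vary too much, and report 95% confidence intervals.

At 30 degrees, expect roughly 100 to 200 point mutations in total, a few hundred LOH events and only a handful of aneuploidies. You should detect a twofold change in the first two comfortably, but only a large change in aneuploidy.

Transfers will fall on weekends, so agree on a rota now, with each of you handling both temperatures so that picking habits don't become a temperature effect.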